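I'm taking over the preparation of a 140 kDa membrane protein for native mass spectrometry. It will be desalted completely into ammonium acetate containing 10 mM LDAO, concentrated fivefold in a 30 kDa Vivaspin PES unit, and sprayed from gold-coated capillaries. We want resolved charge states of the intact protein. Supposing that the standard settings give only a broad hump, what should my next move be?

Sodium adducts are the obvious suspect, but complete desalting should have dealt with them. That leaves a step where I would be assuming that a buffer ingredient drains through a membrane because its particles are nominally small enough. Ingredients that form clusters don't follow that rule dependably. Their retention can even shift with how much is present at the start, and the mechanism is unknown.

LDAO micelles are lighter than 30 kDa, yet starting at 10 mM on this device I should expect about 40 mM free detergent. That excess could well obscure the spectrum. I might then call the protein heterogeneous, or raise the collision energy until it falls apart.

So my next move is to choose conditions by known retention, which depends on device and starting concentration and can't be read from micelle mass. On 30 kDa PES, LDAO passes freely at 0.5 mM, but that is below its critical micelle concentration and would endanger the protein. On 50 kDa Vivaspin PES, the factor for 10 mM LDAO is only 0.2 to 0.3. Using initial × [1 + factor × (fold concentration − 1)], I get about 20 mM.

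I'll try that unit, concentrate no further than the signal requires, and check protein recovery. First I'll spin buffer alone and assay the feed, retentate and filtrate, making sure that the amounts balance. If the real sample still assays high, I'll gel-filter it into the intended buffer and spray without reconcentrating.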